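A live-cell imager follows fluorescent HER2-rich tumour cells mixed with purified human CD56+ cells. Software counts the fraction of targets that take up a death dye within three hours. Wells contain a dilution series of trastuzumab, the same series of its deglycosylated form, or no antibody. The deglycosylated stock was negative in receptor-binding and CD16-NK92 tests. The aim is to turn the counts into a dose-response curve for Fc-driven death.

Start with how a target comes to be counted. Without antibody, a fraction b dies spontaneously or through natural killing. Trastuzumab adds a fraction f(c) at concentration c, giving b + f(c). The deglycosylated form adds its own r(c), giving b + r(c).

Subtracting one antibody's wells from the other's therefore yields f(c) − r(c). Whether r is zero depends on the effectors, whichever instrument counts the deaths. Primary NK cells respond to far weaker stimulation than NK92 cells, so a preparation that failed the earlier tests can still kill here. Allow for a curve displaced about 200-fold, reaching roughly two-fifths of the parent's effect at 1 µg/ml.

It follows that b must come from each donor's antibody-free cocultures. Subtract it from both series, and fit each with a four-parameter logistic curve. If the weaker curve never flattens, report its top-dose value and the concentration ratio at equal death. Those rough sizes have a narrow evidence base, so measure r in your system and test its receptor dependence by blocking CD16.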